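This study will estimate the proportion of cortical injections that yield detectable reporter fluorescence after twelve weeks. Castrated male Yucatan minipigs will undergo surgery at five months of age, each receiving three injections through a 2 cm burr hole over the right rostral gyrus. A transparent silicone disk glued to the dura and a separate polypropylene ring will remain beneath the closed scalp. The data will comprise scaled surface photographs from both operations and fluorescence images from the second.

The analysis must distinguish sites that fail to express from sites that cannot be seen. At this age, skull remodeling tends to cover the lateral cortex of the opening within 1–3.5 months, while medial cortex remains visible. Counting bright spots within the original hole could therefore underestimate success.

1. All sites will be placed in the medial half and separated along the front-to-back axis, with clearance for the objective and away from the sagittal sinus and its veins. Central placement will not be assumed safe. Where the target is fixed, the hole will be positioned so that the target lies medially within it.

2. Each site will be marked on a vessel photograph, and its distances from the medial and lateral rims will be recorded.

3. At reopening, sites will be identified by their vessels, and the most medial will be imaged first. The rim will be photographed before any bone is removed.

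4. If the entire field is opaque, the surgeon will look for a new membrane beneath the disk, remove it, and replace the disk before scoring.

5. For any missing site, the surgeon will follow its vessels to the rim, extend the hole laterally, and resecure the disk. Fluorescence will then be checked again.

6. Sites will be classified as positive, exposed but negative, or unassessable. Cortex still under bone will always be classified as unassessable.

7. Success will be calculated for each animal as positive sites divided by the sum of positive and exposed negative sites, then averaged across animals. The number and positions of unassessable sites will be reported alongside it.

8. The change in each site's distance from the unextended lateral rim will be tabulated, with buried positions given negative distances. Medial placement rests on qualitative observation and has no established margin in millimeters, so these measurements will set the offset for later animals.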